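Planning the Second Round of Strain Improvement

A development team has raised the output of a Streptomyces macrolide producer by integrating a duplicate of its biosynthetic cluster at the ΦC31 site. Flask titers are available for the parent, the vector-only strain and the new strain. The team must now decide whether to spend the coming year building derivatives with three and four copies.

Before investing in more copies, build a strain with the native cluster deleted and one verified copy at the ΦC31 site. The plan assumes that dosage caused the gain, yet the duplicate also entered new chromosomal surroundings. Relocation alone may deliver the whole gain or none of it. Findings vary among laboratories, so test each producer.

Ferment several independent clones per type to obtain vector-only (E), relocated (R) and two-copy (D) titers. R − E measures relocation, and D − R measures the benefit of also having the native copy. If D − R is near zero, these data give no reason to expect more from further copies.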